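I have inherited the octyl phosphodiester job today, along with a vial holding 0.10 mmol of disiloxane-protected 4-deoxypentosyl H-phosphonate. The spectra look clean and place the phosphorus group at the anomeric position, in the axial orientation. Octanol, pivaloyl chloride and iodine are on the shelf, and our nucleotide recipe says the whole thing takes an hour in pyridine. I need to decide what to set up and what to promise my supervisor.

This sugar is reactive, so pyridine could displace its activated phosphorus group and leave me with plenty of N-glycosyl pyridinium salt. I'll use 2,6-lutidine, whose methyl groups obstruct that attack. I'll stir the salt with 0.45 mmol each of octanol and pivaloyl chloride in 2 mL, allowing about a day and stopping when ³¹P NMR shows completion. My oxidant must be pyridine-free too: 0.15 mmol of iodine in 50:1 lutidine/water, for an hour at 0 °C. I'll forecast around 40%, tentatively, because precedent is slim.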